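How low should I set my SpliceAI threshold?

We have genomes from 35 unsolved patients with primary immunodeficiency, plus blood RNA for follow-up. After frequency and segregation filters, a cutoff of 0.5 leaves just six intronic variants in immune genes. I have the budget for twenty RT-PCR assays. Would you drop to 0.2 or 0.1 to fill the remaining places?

Neither is enough, because variants that break branchpoints can score zero. Go back to your list before any score filter and run BPHunter. Keep substitutions and deletions hitting a branchpoint or the two bases upstream, with BPHunter scores of at least 3. Put whole-motif deletions and branchpoint or −2 changes first, especially where the intron has only one branchpoint. Also flag new acceptor dinucleotides, however weak, between branchpoint and natural acceptor. Give both groups their own places beside your SpliceAI hits, expect plenty of negatives, and don't re-sort by SpliceAI.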